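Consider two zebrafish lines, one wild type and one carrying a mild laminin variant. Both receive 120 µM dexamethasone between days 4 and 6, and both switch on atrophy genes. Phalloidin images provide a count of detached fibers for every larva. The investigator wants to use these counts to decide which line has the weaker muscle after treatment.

Start with what produces a count. In a simple model, a fiber detaches when its load L exceeds its attachment strength S. For N fibers, the expected count is N × P(S < L).

The drug and genotype can lower S, but activity largely sets L. In a sedentary larva, L may lie below nearly every fiber's strength. Both lines then give counts near zero, however different their strengths are, and adding larvae helps little.

We therefore need to raise L until it exceeds the strength of some weakened fibers while sparing healthy ones. Warmth stimulates swimming, so finish treatment with an hour at 39 °C. Anesthesia would remove the load, so it comes afterward, just before fixation.

The controls follow from the same reasoning. Heated vehicle fish should remain nearly intact, and heated, dosed wild types should show mild damage. Shorten the exposure if everything tears. Unheated groups supply the baseline, and comparable swimming supports the assumption of equal L.

This mechanism is inferred, and heat may also lower S directly. The counts therefore measure vulnerability under heat challenge.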